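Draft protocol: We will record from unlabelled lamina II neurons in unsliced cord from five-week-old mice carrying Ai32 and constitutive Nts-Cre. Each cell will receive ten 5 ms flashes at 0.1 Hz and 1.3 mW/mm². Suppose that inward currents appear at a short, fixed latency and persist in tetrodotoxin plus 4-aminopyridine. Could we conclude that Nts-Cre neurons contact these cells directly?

Comments: The stimulus relies on a protein made only after recombination. Such tools can be too weak when their genes have been active only briefly. With tamoxifen-induced Ai32, one dorsal horn line gives no spikes at a week and needs about three, probably while opsin builds up, so early maps can miss connections.

That requires a recent start to expression. This driver has been active since development, so no waiting period applies, and these cells follow 0.1 Hz in this preparation at this intensity. The proposed result would support a direct connection.

1. Record at five weeks as planned.
2. Deliver the ten flashes and measure latency and its variation.
3. Apply the two drugs, and report persisting, short-latency responses as monosynaptic.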